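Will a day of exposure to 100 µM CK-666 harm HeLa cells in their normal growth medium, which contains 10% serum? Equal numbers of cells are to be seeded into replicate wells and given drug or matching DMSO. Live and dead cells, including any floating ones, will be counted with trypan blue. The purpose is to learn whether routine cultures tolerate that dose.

Each count reflects growth and death under one combination of dose, duration and medium. Branched actin can withstand CK-666 in 2–10% serum, which matters when an inference assumes its removal. Here the inference concerns exposure in normal growth medium, so it holds however much branching remains. Starving the cells would test a different exposure. Because seeding is equal, dividing the live count with drug by the live count with DMSO gives relative yield, while dead cells divided by total cells gives each group's dead fraction. Run the assay in 10% serum as planned.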